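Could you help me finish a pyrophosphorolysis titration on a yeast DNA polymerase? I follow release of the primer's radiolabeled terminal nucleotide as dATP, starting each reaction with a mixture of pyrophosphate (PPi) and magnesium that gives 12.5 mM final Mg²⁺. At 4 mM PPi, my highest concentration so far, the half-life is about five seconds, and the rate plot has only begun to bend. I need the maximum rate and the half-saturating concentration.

The usual approach is to keep enriching that starting mixture, but Mg-PPi precipitates above roughly 5 mM, and stopping there leaves both constants poorly defined. Precipitation takes about 30 seconds, however, so your reaction can outrun it.

Move the PPi into the magnesium-free enzyme–DNA solution, after confirming that it does not bind without metal. Start with Mg²⁺ plus 20 µM unlabeled dATP, which prevents label reincorporation and further primer shortening. Time the onset of turbidity in your buffer, and collect several half-lives before it.

Fit each time course to a single exponential, then fit k = kmax[PPi]/(Kd,app + [PPi]), extending to about twice Kd,app. Report both constants as apparent.

Do not scale rates by calculated metal occupancy. If nucleotide release is much slower than chemistry, rates can stay hyperbolic even at 12 mM PPi. The evidence comes from T7 DNA polymerase under one condition, so check yours: stalled late points suggest precipitation, while falling early rates call for a repeat with more Mg²⁺. Retest if PPi exceeds total Mg²⁺ or chemistry limits the rate.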